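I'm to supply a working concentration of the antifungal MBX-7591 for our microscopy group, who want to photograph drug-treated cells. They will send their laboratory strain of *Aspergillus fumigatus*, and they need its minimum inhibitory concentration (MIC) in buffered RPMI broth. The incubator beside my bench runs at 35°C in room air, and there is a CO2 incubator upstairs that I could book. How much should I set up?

The usual approach is a single dilution plate in air, and its weakness is that it can miss activity that appears only under host-like conditions. That happens with this very compound in the yeast *Cryptococcus neoformans*. Broth cultures of that yeast are inhibited in 5% CO2 but hardly touched in air, so for it I would run a plate in each atmosphere and report both MICs.

The strain coming to me, though, is *A. fumigatus*. In this mold, CO2 makes no difference to the activity of MBX-7591, and the MIC is about 2 µg/mL either way. Booking the incubator upstairs would only give me the same answer twice.

I'll prepare twofold dilutions that bracket 2 µg/mL, with drug-free and medium-only wells. The broth will have no fatty acid supplement, since oleic acid counteracts the drug. I'll inoculate according to our normal mold procedure and take the lowest concentration without visible growth as the MIC. One plate goes into the incubator beside my bench, and the microscopy group gets that value.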